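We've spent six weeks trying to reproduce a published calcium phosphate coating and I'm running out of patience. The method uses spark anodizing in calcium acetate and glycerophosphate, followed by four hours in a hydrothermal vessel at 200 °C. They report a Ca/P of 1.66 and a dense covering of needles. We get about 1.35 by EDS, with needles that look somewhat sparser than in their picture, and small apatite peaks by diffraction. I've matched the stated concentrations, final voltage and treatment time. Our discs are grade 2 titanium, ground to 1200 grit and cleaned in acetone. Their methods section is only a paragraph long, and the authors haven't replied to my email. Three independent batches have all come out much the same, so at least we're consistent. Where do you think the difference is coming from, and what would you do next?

My best bet is that you're making the right material but converting less of it during the hydrothermal step. EDS samples both the needles and the phosphorus-containing oxide beneath, so sparse apatite can easily read 1.35. Three matching batches point to an unstated difference in method.

The likeliest is the liquid in the vessel. Calcium and phosphorus must migrate out of the oxide and recrystallize, so volume, pH and disc position all matter, and a large volume of water carries those ions away. Timing matters too, as a lined vessel can take an hour or two to reach oven temperature.

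Next I'd suspect too little calcium in the starting oxide, since current density, pulsing and bath temperature affect uptake even at the same final voltage. Check your reagents' hydrate forms and which glycerophosphate salt they used. Finally, their 1.66 may come from a needle cluster, and their picture may show their best area.

Start with the discs you have. Compare EDS on large areas, dense clusters and needles scraped onto carbon tape. If the needles approach 1.67, the gap is mostly coverage and sampling.

Then anodize one batch, keep one disc untreated as a baseline, and split the rest into four pairs in separate runs. Try your current method, discs held above a little water in steam, discs immersed in water adjusted to about pH 11 with sodium hydroxide, and your current method extended to eight hours. Stay within the vessel's fill and pressure limits, and judge by needle coverage and apatite peak area. I'd expect the alkaline run to help most.

Face-on Ca/P can read high on rough anodized coatings, possibly including theirs. If it ranks your runs differently from diffraction, try three line scans across a polished section of each, which is flat and lets you choose the depth. Average the outermost 2 µm, or less to avoid the inner oxide. Keep both readings, since the section's accuracy is uncertain and polishing may remove needles or soluble calcium.

If none of the treatments helps, raise the calcium acetate by about 25 percent and check that the oxide gains calcium before autoclaving. The first author's thesis, if there is one, may supply the missing details. Once you have dense, adherent needles and clear apatite peaks, I'd move on even if the area average stays below 1.66.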